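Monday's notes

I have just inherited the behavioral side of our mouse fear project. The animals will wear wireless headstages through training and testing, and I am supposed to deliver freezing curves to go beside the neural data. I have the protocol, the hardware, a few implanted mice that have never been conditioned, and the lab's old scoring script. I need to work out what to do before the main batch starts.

If I just run the script, my curves could show fear where a mouse was only resting its head. A headstage and battery can make even a grown male park the thing on the floor or wall and sit there crooked.

My first instinct is to sort those bouts by hand. But what would I look for? A frightened mouse could hold exactly that pose. A second scorer agreeing with me would prove nothing, and cutting the bouts would throw away true freezing too.

So I have to find out now, while we can still change hardware. I will habituate the spare mice and film full-length sessions side-on, headstage on and off, on several days. That gives me travel, stillness, and propping, plus their ordinary daily spread. Little is known here, so I cannot trust a weight rule or assume habituation fixes it.

If the headstage brings propping or excess stillness, I will try a lighter battery or counterbalanced cable and film again. The script gets calibrated only after heads are carried normally. If I cannot get there, the curves must come from a separate batch without headstages, trained identically, and the recordings get aligned to tones. I should warn the group today.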